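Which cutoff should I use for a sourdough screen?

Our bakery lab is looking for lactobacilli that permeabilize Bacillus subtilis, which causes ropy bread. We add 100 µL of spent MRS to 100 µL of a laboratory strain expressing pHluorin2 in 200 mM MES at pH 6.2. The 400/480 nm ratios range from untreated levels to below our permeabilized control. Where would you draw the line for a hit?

No cutoff is dependable yet. The acid and lactate in spent MRS can dim the reporter and remove its two peaks, even with your buffering, so either end of your ranking could be wrong.

Repeat with supernatants brought to pH 6.2 using NaOH, and also excite at 440 nm. Every well, negatives included, must give F400 − 2×F440 + F480 > 0. Failures need a pH check and another run. Valid ratios at least halfway toward the permeabilized control are hits. The evidence comes from Listeria, so compare raw and neutralized control spectra in Bacillus.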